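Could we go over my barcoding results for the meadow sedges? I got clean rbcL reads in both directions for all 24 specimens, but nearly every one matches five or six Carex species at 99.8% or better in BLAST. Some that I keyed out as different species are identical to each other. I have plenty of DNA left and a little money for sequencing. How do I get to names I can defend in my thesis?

Your reads are fine: rbcL simply varies too little to separate most Carex. I'd spend the money on the nuclear spacers ITS and ETS, which have good Carex reference coverage. Try four specimens first, including a pair with identical rbcL, then sequence the rest in both directions. Add matK only if money remains.

Align your sequences with vouchered references, such as those from the Global Carex Group, covering all locally plausible species, and build a maximum likelihood tree. Top BLAST hits can be misidentified.

Accept names where placement agrees with morphology, especially of mature utricles. Close relatives and hybrids may remain unresolved, so ask a sedge specialist to check those, and use "cf." where doubt remains. Deposit herbarium vouchers for all 24, and report rbcL as confirming the genus.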